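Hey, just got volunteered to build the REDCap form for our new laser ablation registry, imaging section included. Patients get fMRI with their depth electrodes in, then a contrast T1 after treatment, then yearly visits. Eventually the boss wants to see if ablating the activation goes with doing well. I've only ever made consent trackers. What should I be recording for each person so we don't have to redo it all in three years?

Above all, archive the original images and EEG, unthresholded fMRI maps, ablation masks and registrations, and record their locations under a study ID. With those, any overlap measure can be recalculated. Build a longitudinal project with baseline and yearly events, plus repeating forms for fMRI maps and ablations, since one person can have several.

At baseline, record age, sex, handedness, epilepsy duration, seizure types and monthly frequency, medications, previous surgery, MRI lesion, neuropsychology scores and the seizure onset zone from the depth electrodes.

For each map, record the scan date, protocol, discharge type, event count, motion, analysis version and threshold. For every significant cluster, add the peak's location, coordinates and coordinate space, statistic and sign, plus cluster volume and nearby electrode signal loss. Keep "no discharges", "no activation" and "unusable scan" separate. Have your boss define now how each patient's primary map is chosen.

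For each ablation, record the date, target, trajectories, complications, T1 date and ablated volume. The key fields are whether the strongest positive peak was ablated, its distance from the ablation edge in millimetres, the percentage of its cluster ablated, and whether any weaker activation was ablated, all measured by someone blind to outcome. Also record whether the seizure onset zone was ablated and whether the fMRI influenced targeting, since either could explain an apparent benefit.

Keep "peak spared, some activation ablated" separate from "no activation ablated", and treat the former as indeterminate. Electrode signal loss can make the important cluster look weaker, so those patients may still do well. This may not hold at every centre or for ablation, so check each group's outcomes before pooling.

At each visit, collect the date, Engel and ILAE classes, seizure frequency, first recurrence date, medications, deficits, quality of life, further surgery and any reason for lost follow-up. Agree now what "doing well" means. I'd use Engel I at 12 months.

Use dropdowns and validated numbers, and never reassign choice codes once you're live. Before launch, enter three patients and have your statistician try the boss's analysis on the export, which will expose missing fields quickly.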